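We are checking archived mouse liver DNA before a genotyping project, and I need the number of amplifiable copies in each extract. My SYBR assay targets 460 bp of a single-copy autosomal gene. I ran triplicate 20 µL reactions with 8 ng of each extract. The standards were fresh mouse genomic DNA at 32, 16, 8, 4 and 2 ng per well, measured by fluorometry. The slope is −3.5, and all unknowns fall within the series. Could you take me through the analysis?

You can use an ordinary standard curve analysis. The concern with a SYBR product this long arises when some wells contain hardly any DNA, as with plasmid dilutions in water. Those wells can amplify less efficiently than DNA-rich samples and inflate the estimates. Your lowest standard contains 2 ng in 20 µL, or 0.1 ng/µL, already above the roughly 0.05 ng/µL that carrier DNA would provide. Your samples contain 0.4 ng/µL. No standard or sample is short of DNA, so you need neither carrier nor a repeat run on that account.

1. Inspect the controls and melts. No-template wells should be negative, and samples should share the standards' single peak.
2. Apply the normal baseline correction and set one threshold in the exponential region for the whole plate. Review any triplicates that spread by more than about half a cycle.
3. Convert the standards to copies. A haploid mouse genome weighs roughly 3 pg, so your series runs from about 670 to 10,700 copies per well.
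4. Fit Cq = slope × log10(copies) + intercept, and check that the points follow a straight line. Percent efficiency is 100 × (10^(−1/slope) − 1), which gives about 93% for your run.
5. Calculate each unknown as 10^((Cq − intercept)/slope), then summarize its triplicates with a mean and spread.
6. Divide by the template volume and multiply by any dilution factor to obtain copies per microliter of extract. To express the amplifiable fraction relative to fresh DNA, divide copies per well by the roughly 2,700 expected from 8 ng.
7. Check low-reading extracts for inhibition before blaming degradation. A twofold dilution should delay Cq by about one cycle, and a clearly smaller delay suggests inhibitors.

Report the results as amplifiable copies of a 460 bp target, since fragmented DNA may perform better with shorter products.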